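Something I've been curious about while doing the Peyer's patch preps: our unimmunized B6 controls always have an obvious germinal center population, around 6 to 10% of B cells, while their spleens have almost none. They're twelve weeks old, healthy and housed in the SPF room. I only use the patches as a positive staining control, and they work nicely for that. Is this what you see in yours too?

I don't have mice of my own, but that is just what's expected in healthy SPF B6 animals. Germinal center cells at 6 to 10% of Peyer's patch B cells are well within the usual range at twelve weeks, and an unimmunized spleen typically has under about 1%.

The difference comes from antigen exposure. M cells over the patches continually deliver material from gut bacteria and food, so germinal centers run there all the time. SPF only means that a list of pathogens has been excluded, and the mice still carry a full commensal flora. Germ-free mice have much smaller patches with reduced germinal centers. The spleen samples blood, which carries little foreign antigen in a healthy animal, so its quiet state is a reassuring baseline for your immunizations.

The percentage will drift with cage, supplier, diet and which patches you collect, so a different number in the next batch needn't mean the staining has changed. Mesenteric nodes usually have a smaller germinal center population too, and make a handy backup if a patch prep goes badly.

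They're a good positive control for Fas, GL7 or PNA, and for the drop in CD38 and IgD. I'd use them to confirm that the stain worked, then adjust the final gate on the spleen itself, since intensities can differ a little between tissues. They're less useful for checking an IgG1 stain, because switching there leans toward IgA and IgG2b, and they won't validate an antigen probe. For those, use spleen from a mouse immunized 10 to 14 days earlier.

Patch germinal center cells die quickly, so trim off the fat, keep them in cold medium with about 2% serum, mash them gently through a 70 µm strainer and stain promptly with a viability dye. You don't need collagenase for B cells, and one mouse's patches give plenty for a control. Otherwise, carry on as you are.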